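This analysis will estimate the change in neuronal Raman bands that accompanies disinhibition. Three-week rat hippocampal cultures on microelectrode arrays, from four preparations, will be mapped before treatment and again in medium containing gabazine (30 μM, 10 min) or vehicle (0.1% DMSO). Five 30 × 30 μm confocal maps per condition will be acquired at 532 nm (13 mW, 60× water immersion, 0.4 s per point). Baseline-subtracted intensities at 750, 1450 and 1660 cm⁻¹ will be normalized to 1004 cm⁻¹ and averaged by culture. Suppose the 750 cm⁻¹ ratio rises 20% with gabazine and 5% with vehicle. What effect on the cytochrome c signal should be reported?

The result will be reported as a gabazine-associated increase of about 15 percentage points over vehicle in the normalized cytochrome c signal, or about 14% in relative terms (1.20/1.05). Its confidence interval will be based on the four independent preparations.

The vehicle's 5% rise accounts for shared influences, including solvent, elapsed time and repeated illumination. Gabazine itself is present in only one group, but to distort the ratios it would have to scatter comparably to the cell. At 30 μM, with no resonance at 532 nm, it is roughly a thousand times more dilute than the protein phenylalanine behind the 1004 cm⁻¹ band, while cytochrome c benefits from strong resonance enhancement. The drug's own scattering is therefore negligible, and the difference will be attributed to the cells.

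Because the 750 cm⁻¹ band at this wavelength comes mainly from reduced heme, the increase will be described as a stronger reduced cytochrome c signal relative to protein after ten minutes of disinhibition.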